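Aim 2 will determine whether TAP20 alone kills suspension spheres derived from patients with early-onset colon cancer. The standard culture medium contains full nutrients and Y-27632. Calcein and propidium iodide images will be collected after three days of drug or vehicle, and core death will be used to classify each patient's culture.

Because Y-27632 eliminates TAP20's core killing, standard medium alone cannot establish resistance. Laboratories' results differ, so we will grow each culture with and without it, subtracting the matching vehicle's core death. Double negatives will prompt checks of TP53 and of blockade of starvation-induced ATF4. Glutamine restriction will remain exploratory, as GCN2 inhibition can kill or protect starved cells. Negatives lacking healthy, growing controls without Y-27632 will be classed as undetermined. Cultures killed only without it will be reported under both conditions and will not be classed as resistant.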